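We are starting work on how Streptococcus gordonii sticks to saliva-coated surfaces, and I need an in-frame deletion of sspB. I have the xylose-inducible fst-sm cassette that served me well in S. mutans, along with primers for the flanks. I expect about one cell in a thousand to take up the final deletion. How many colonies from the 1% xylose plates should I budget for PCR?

You could need five or thousands, depending largely on one repressor residue. XylR(A7S) and XylR(A7T) both work in S. mutans, but in S. gordonii A7T gives roughly thousandfold selection and A7S essentially none. That estimate rests on one strain, so check yours.

1. Sequence the repressor, promoter, ribosome binding site, and toxin gene. Obtain A7T if you lack it, and check that your strain encodes no matching antitoxin.
2. Insert A7T at sspB, with any other variant in parallel.
3. Plate dilutions of several clones, and calculate R as CFU/mL without xylose divided by CFU/mL with it. Require at least 1,000 and normal uninduced growth.
4. If R is near one, change variants, and try a second locus to separate site effects from host effects.
5. With replacement frequency f, calculate p = f/(f + 1/R). Screening ln(0.05)/ln(1 − p) colonies gives a 95% chance of a hit. Your frequency requires five at R = 1,000, but about 2,500 at R = 1.2.
6. Include a no-DNA control, confirm marker loss, sequence the deletion, and complement any adhesion defect.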